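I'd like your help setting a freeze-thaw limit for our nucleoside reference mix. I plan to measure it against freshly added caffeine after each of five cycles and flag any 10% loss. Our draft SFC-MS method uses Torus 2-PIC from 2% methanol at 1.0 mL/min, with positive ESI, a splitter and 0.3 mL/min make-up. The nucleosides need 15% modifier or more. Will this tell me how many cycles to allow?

Move your start to about 10% first. From 2% on that column, caffeine areas scatter by some 15% RSD despite make-up flow and steady retention, enough to hide or mimic your 10% loss. Starting higher reduces that scatter while keeping the separation, but this hasn't been tested rigorously. Inject one vial six times per start, comparing caffeine and a later nucleoside in MS and UV. If the scatter is confined to caffeine's MS signal, shrinks at 10%, and your earliest peaks stay resolved, run the whole freeze-thaw series from 10%.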